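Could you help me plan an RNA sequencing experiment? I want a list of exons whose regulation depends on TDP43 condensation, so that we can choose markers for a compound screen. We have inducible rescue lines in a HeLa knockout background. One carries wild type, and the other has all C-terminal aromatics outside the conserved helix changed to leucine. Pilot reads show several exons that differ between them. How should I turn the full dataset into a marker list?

The usual approach labels every exon that differs between those lines as condensation dependent, but your mutant mixes two defects. Although the helix is intact, it lacks the two flanking tryptophans, which support exon skipping and are unnecessary for droplets. Your screen could end up tracking their unexplained function.

Before sequencing, build a line with only the phenylalanines of the disordered C-terminal segments changed to serine. Retain the tryptophans, tyrosine and helix. This smaller change suffices to block condensation while leaving splicing largely intact. Add a tryptophan-only mutant, plus domain-deletion and RNA-binding-deletion controls.

Induce all lines to matched, near-physiological levels. Verify condensation behavior by imaging and with purified full-length protein, both with and without RNA.

For each exon, calculate skipping reads as a fraction of skipping plus inclusion reads, normalized for junction number. Drop exons that the phenylalanine mutant regulates normally, even if your leucine mutant fails. Flag those disrupted by the tryptophan mutant as sensitive to something besides droplet loss. Treat the remaining defects as candidates only, since failure alone is ambiguous. Your list may be short or empty.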